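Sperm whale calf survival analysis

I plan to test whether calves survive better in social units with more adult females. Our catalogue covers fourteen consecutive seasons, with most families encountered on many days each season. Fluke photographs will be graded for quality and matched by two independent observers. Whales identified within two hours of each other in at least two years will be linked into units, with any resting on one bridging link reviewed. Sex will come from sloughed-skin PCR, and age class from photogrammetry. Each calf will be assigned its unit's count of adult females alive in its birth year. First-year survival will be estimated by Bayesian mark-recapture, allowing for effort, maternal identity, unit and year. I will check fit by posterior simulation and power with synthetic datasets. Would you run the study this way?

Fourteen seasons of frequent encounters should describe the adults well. What does pooling those seasons assume, though? It treats whales linked in any two years as companions throughout their time in the catalogue. That seems safe because sperm whale units are famously stable, and repeat sightings screen out chance meetings. Yet the rule can only add links, and never dates them.

Reasoning cannot tell us whether that stability holds. The research finding is, in a few known cases, that units merge over several years or comprise matrilines that are often apart. Both can create many links and survive your bridge review. Calves would then be credited with females they seldom met, distorting the very predictor you are testing.

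I would use your frequent encounters to calculate yearly half-weight indices within each provisional unit, flagging modularity above roughly 0.3. Keep originally distinct units separate, record when they merge, and count each calf's females from its birth-year associations.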